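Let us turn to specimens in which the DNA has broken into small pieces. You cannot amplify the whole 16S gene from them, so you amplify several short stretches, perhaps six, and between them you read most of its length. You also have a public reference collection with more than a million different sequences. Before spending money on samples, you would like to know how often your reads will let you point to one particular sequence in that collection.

Most people reason that reading 80% of the gene should identify most of the sequences. But think about what uniqueness demands. An entry must differ from every other entry at a base you actually read. An unclustered collection is full of near copies, and just one whose differences all fall in your gaps spoils it. With unclustered Greengenes, expect V4 to isolate roughly a fifth of entries, and six regions only about 40%. That is with perfect reads, so deeper sequencing will not rescue you.

Those rough rates come from a single database and panel. Clustering raises them, while shorter reads or retained duplicates lower them. Here is how you get your own.

First, settle what counts as an entry. You might keep distinct sequences, expand those with up to three ambiguous bases, and discard those with more. Second, simulate PCR on all of them, tolerating about two mismatches per primer, and keep just the sequenced bases between the primers. Third, put entries together when they agree in every region, counting no product as a state too. Fourth, find the fraction that amplify and sit alone. Call it p, and recalculate it as each region is added.

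If you need K unique entries from a random draw, choose the smallest N for which Np − 2.33√(Np(1−p)) reaches K. That succeeds 99% of the time, provided p is right. For a thousand entries at p = 0.39, you need about 2,720.

Why bother with six regions, then? Because the groups become far smaller. Sort real reads by primer, fit one set of abundances to all regions by maximum likelihood, and report inseparable sequences together. On a mock community, check precision, recall and each organism's effective number of candidates, exp(−Σ q ln q), where q is each candidate's normalised frequency. That number can fall a hundredfold and still be well above one. Remember, though, that we are discussing exact sequences. For a genus name, one region often does the job.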